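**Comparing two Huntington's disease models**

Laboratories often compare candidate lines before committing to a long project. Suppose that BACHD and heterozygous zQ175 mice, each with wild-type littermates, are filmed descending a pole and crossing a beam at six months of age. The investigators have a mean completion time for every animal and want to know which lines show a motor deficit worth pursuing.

Deficits can shift times in either direction. At this age, zQ175 heterozygotes tend to descend slowly. BACHD mice can finish both tasks early throughout months 2 to 12, and young N171-82Q mice can also be fast, although both struggle on the rotarod. Looking only for slowness would wrongly dismiss BACHD.

Make a separate prediction for each model, age and task, use two-sided tests, and count slides, falls and slips alongside time. Speed accompanied by more errors suggests impaired control. Because published results vary between laboratories, check each direction in a local pilot.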